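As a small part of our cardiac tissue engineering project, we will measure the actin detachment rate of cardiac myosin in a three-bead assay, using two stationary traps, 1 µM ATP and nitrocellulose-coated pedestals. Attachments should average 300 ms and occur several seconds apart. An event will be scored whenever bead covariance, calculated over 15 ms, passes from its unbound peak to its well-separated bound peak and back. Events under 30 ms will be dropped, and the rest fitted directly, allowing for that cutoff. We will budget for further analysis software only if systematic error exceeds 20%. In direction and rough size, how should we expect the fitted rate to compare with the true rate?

Start with what sets the length of an attachment. At 1 µM ATP, cardiac myosin releases ADP in roughly 10 to 20 ms and then spends most of the 300 ms waiting for ATP. The lifetimes should therefore be nearly exponential, with a rate near 3.3 per second. The brief ADP step mostly affects the part of the distribution you discard, so the fit may exceed the reciprocal of the true mean lifetime by a few percent. Any ADP carried in with so little ATP is far too dilute to compete.

The traps also load the myosin while holding the actin. However, stationary traps of ordinary stiffness exert only a piconewton or so, and the dominant step, ATP binding, is fairly insensitive to load. Nitrocellulose can inactivate heads or catch actin, but nothing you describe suggests a second population of events. With attachments seconds apart, overlapping heads should be uncommon, and gaps short enough to merge two events should make up less than about 1% of the total.

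The covariance window smooths away noise, but it also blurs each transition. Requiring a full passage between peaks delays both the recorded start and the recorded end, so the delays largely cancel. Even a leftover offset matters little, because shifting exponential lifetimes by a fixed amount leaves their decay rate unchanged. Well-separated peaks also make it unlikely that noise will split one attachment into two.

Finally, the cutoff removes about 10% of events. Simply averaging the survivors would give about 330 ms and a rate 9% too low, but your fit already corrects for this. Since 30 ms is twice the window, nearly all longer events should be detected.

Expect the fitted rate to match the true rate at 1 µM ATP, about 3.3 per second, to within roughly 5%, with no important bias in either direction. I am confident that systematic error from this analysis will stay below 20%. Go ahead as planned, without budgeting for more software.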